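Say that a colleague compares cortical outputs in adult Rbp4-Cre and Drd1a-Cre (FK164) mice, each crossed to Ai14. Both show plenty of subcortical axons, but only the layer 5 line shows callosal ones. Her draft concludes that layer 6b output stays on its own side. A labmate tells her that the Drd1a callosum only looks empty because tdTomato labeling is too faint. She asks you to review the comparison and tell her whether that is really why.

Faint labeling is possible but unproven. Cre-dependent viral GFP does reveal callosal fibers in this line, though imaging differences or viral labeling of unintended cells could also explain the mismatch. Either way, plentiful subcortical axons cannot validate her negative.

She should inject Cre-dependent GFP virus unilaterally at several sites, including large motor injections, then inspect the callosum and opposite cortex three to four weeks later. If green somata are tdTomato-positive and an identically injected Cre-negative littermate is blank, she should count any crossed axons as a projection. Otherwise, she should reduce the dose and repeat.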